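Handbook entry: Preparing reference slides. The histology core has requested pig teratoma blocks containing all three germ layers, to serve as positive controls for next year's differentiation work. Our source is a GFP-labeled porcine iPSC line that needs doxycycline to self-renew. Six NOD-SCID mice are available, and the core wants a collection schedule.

1. Give 2 mg/mL doxycycline in drinking water from injection until each tumor approaches 10 mm, within humane limits. Allow about seven weeks. Established grafts can remain transgene-dependent, so early withdrawal may leave nothing worth embedding.
2. Switch to plain water and measure daily, because the diameter can halve within a week.
3. Harvest after seven days, sooner if the diameter halves or reaches 5 mm, to preserve tissue.
4. Confirm βIII-tubulin, smooth muscle actin and SOX17 in GFP-positive cells to exclude host staining.

These timings have limited support, so let your measurements set delivery dates.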